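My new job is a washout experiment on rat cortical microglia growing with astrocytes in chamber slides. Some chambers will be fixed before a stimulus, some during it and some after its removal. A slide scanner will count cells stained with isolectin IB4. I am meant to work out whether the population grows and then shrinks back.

IB4 misses ramified microglia in these fixed cultures, so rounding and rebranching could mimic growth and loss. I need Iba1, which labels both shapes.

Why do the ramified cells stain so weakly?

That is unsettled. They may bind less lectin, or the stain may be too insensitive for thin cells. Either way, they get missed.

I'll co-stain untreated and treated chambers and see which Iba1-positive cells the scanner overlooks with lectin alone. Unless the stains match throughout, my totals will come from Iba1, with IB4 kept for round cells.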